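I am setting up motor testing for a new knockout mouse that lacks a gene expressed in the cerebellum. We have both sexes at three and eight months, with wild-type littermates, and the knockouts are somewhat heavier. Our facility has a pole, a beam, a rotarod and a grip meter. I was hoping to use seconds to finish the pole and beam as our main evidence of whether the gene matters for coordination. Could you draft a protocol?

Build the protocol around errors as well as seconds, because an impaired mouse can finish first. In Huntington's disease research, BACHD mice aged 2 to 12 months and young N171-82Q mice can descend faster than controls despite rotarod deficits, whereas other models are slower. The evidence for speeding comes from one laboratory, and other reports differ, so you will need to find the direction for your own line.

1. Pilot each task at both ages, and write down a prediction for each. Keep all tests two-sided. If you intend to retest animals, include that in the pilot.
2. Set each mouse head-up on a rough rod, 15 mm wide and 80 cm long. Train one day and test the next, giving five trials at least 30 minutes apart.
3. Film everything. Score starting latency, turning time and total time separately, and count slides, falls and beam slips. This step matters most, since a stopwatch cannot distinguish a skilled descent from a skid.
4. If you average the four shortest trials, you may be selecting slides. Analyze controlled descents on their own too, and list exclusions by genotype.
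5. Check the effect of size by repeating the comparison with only those knockouts within two standard deviations of mean wild-type weight.
6. Set the times beside rotarod performance, beam slips, climbing frequency and grip strength divided by body weight. Raw grip can flatter a heavy mouse. Do not report a quicker finish with more mistakes as better coordination.
7. If you later try a treatment, choose one of those clearer measures as the primary endpoint, and count movement toward wild-type values as rescue. You will need about n = 16σ²/(fΔ)² per group for 80% power at a two-sided alpha of 0.05. Here σ is the pilot standard deviation, Δ is the genotype gap and f is the fraction rescued. Work this out separately for males and females.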